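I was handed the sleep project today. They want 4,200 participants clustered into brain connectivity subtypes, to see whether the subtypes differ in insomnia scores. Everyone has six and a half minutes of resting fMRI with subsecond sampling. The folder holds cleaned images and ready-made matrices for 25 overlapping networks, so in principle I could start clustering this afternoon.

My clusters will only be as good as those edges. With 25 modes, subnetworks with different dynamics must share a time course, which probably manufactures edges that vary from person to person. I could end up calling those errors subtypes.

I'll therefore run stochastic PROFUMO at 25, 100 and 150 first. The bigger models should keep the broad networks, add overlapping pieces, and yield sparser matrices with much more in common.

I need to count usable modes, for the group and each participant, before believing that. Classic PROFUMO can collapse to roughly 40, and swapping software might not cure it. I'll use the full cohort, smooth uniformly to about 5 mm FWHM, and avoid individual SVD reduction.

Then I'll compute partial correlations among all surviving modes, with a Tikhonov parameter of 0.01, and transform them with atanh. Cross-validated age prediction can decide the size, leaving insomnia untouched.

Could the prior simply be making everyone look alike? That isn't settled, so I'll regress out fresh time courses without it and see whether split halves still pick out individuals. Clustering comes after that.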